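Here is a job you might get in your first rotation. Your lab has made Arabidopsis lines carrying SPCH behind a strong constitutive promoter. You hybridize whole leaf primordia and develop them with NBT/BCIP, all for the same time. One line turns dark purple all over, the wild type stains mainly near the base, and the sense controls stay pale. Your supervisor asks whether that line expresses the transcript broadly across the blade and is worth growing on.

Can you trust the purple? Think about when it lets you down. A few expressing cells scattered beyond a strong basal zone may not show, so you draw the SPCH boundary too low and underestimate its overlap with MUTE. For that question you would want tyramide fluorescence, cleared tissue and a confocal microscope.

Now look at our line. It is dark all over. There is no blank stretch in which missed cells could change your answer, and broad patterns are just what this stain shows well. Finding additional cells would only support the same decision.

So carry on in the ordinary way. Look at primordia from several plants, focus through them to make sure the colour is inside the tissue, and photograph them beside the sense controls and wild type under the same illumination. Then tell your supervisor that the line expresses SPCH broadly, and collect its seed. You have made no claim about exactly where wild-type expression stops, and your decision does not require one.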